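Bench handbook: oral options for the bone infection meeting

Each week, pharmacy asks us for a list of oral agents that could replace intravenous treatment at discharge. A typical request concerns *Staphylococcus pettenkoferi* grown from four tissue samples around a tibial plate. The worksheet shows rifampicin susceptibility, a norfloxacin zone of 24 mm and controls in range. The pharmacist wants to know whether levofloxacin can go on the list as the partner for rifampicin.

1. Compare the zone with this species' usual 36 mm. Levofloxacin-resistant isolates can give 22–25 mm and still pass the 17 mm screen.
2. Below roughly 30 mm, a cautious but unvalidated trigger, measure the levofloxacin minimum inhibitory concentration (MIC). A reduced zone alone cannot prove resistance.
3. Keep levofloxacin off the list meanwhile, because an inactive partner leaves rifampicin unprotected against emerging resistance.
4. List it, at increased exposure, only if the MIC is 1 mg/L or less. Anything higher is resistant under EUCAST version 15.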